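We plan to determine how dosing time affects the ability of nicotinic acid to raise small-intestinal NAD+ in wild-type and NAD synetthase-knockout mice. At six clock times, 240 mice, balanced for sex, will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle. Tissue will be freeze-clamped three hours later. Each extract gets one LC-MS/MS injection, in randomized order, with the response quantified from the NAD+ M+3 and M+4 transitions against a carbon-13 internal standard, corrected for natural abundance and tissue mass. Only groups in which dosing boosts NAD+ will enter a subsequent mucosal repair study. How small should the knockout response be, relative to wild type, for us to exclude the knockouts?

Nicotinic acid reaches NAD+ through NaAD, which NAD synthetase amidates, so you would expect little labeling in the knockouts. Some could still arise if gut microbes convert the dose into nicotinamide or other salvageable precursors. Counting both M+3 and M+4 covers deuterium loss during redox cycling, while randomized injections and balanced sexes handle drift and sex effects.

The blocked pathway also means that dosed knockouts should accumulate d4-NaAD. NaAD is one dalton heavier than NAD+, which puts this species at NAD+ M+5, clear of your analyte channels. But if your standard is the common carbon-13 version with five labels, which is my guess, the two have the same nominal mass and can share adenine-containing fragments. Unless they separate chromatographically, NaAD would inflate the standard's signal and depress calculated NAD+ most strongly in dosed knockouts. Vehicle samples would look normal, and the artifact would resemble the result you expect. A fully carbon-labeled standard would escape this overlap.

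There is also a difference between labeling the pool and enlarging it. Vehicle mice have essentially no M+3 or M+4 after correction, so any incorporation looks like a boost, even if labeled NAD+ merely replaces unlabeled NAD+. Dosing may also change the unlabeled pool differently in the two genotypes. A knockout response of 10% of wild type could therefore accompany either a real increase or none.

No ratio from this readout is a safe cutoff, because it risks selecting the wrong groups for the repair study. Before using each extract's single injection, run a dosed knockout pilot extract without internal standard, and change the separation or standard if signal appears in its channel at the NAD+ retention time. Then add M+0 to the method so that you can compare total NAD+ with vehicle at the same genotype and clock time. Exclude knockouts only where the confidence interval for that increase falls below the smallest boost you consider useful for repair.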